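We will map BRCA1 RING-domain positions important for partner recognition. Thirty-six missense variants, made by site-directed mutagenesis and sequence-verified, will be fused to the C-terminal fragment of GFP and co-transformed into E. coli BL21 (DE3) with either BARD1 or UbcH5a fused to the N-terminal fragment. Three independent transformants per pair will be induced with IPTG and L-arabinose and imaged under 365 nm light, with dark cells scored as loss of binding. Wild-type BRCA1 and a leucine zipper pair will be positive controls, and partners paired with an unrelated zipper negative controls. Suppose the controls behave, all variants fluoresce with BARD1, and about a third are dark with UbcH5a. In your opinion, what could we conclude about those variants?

Dark cells could simply mean that a variant is poorly expressed or degraded. Here, however, each of those same fusions fluoresces with BARD1, so it is made and can complement GFP. Wild-type BRCA1 shows that the UbcH5a fusion works, and the negative controls show that fluorescence depends on a binding partner.

The pattern also makes structural sense. BARD1 binds mainly through helices flanking the RING, forming a stable four-helix bundle, whereas UbcH5a binds weakly to the zinc-binding loops and central helix. A substitution can disrupt that surface, either directly or by disturbing the local fold, while leaving the bundle able to form. Because reassembled GFP is essentially irreversible, fluorescence indicates retained binding without establishing wild-type affinity.

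You could conclude that these roughly twelve variants lose detectable UbcH5a binding while retaining BARD1 binding in this assay. They identify positions important for E2 recognition, through either contact or local structure, and are good candidates for impaired ubiquitin ligase activity.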